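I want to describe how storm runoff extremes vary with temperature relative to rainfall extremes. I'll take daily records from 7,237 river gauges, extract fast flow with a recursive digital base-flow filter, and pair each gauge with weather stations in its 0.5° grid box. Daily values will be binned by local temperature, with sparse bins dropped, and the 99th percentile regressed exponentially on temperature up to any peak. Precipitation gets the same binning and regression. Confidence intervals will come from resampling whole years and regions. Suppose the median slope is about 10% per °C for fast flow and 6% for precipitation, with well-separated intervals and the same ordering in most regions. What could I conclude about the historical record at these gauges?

Binning daily values by temperature also sorts them by season and catchment state. Warmer bins may contain snowmelt, monsoon storms or different soil moisture, and a digital filter labels any rapid rise as fast flow, whatever supplied the water. The runoff slope therefore includes everything that varies along with temperature, as well as the response to heavier rain.

That would matter if the aim were to isolate the causal effect of warming or to project future floods. Here the aim is to describe how observed extremes vary with temperature, and melt and antecedent wetness are real parts of that relationship. They need not even push the same way, since melt can steepen the slope while dry warm-season soils flatten it. Finding the same ordering in most regions argues against a few unusual basins producing the result, and resampling whole years and regions addresses the main dependence among days and neighbouring gauges.

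You could therefore conclude that, in the historical record at these gauges, extreme fast flow typically rises more steeply with local temperature than extreme precipitation does. The median scaling of the daily 99th percentile is about 10% per °C for fast flow and 6% per °C for precipitation, over the fitted range below any peak. The well-separated intervals make sampling noise an unlikely explanation for that gap of roughly four percentage points.

Across a 5°C span within that range, those rates correspond to increases of roughly 60% and 35%. Precipitation is close to the Clausius–Clapeyron rate of about 7% per °C, while fast flow clearly exceeds it. This is physically reasonable, because once infiltration and storage have taken their share, a given percentage increase in rain can produce a larger percentage increase in runoff. Report the result as observed temperature scaling, with the regional medians and peak temperatures alongside the overall figures.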